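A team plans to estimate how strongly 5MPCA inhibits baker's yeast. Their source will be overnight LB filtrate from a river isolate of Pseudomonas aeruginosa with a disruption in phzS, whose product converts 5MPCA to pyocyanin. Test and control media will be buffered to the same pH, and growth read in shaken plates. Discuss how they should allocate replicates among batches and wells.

Model answer: Alkaline spent medium is the usual concern, but buffering deals with it. More important, every replicate assumes that shutting a pathway's exit fills the medium with the preceding compound. That can fail, and replication cannot correct a shared absence. Some phzS mutants give almost no 5MPCA, for no established reason. Results differ among laboratories and this isolate is untested, so the team should suspect, without assuming, that it could measure a precise but false zero.

Before allocating wells, they should examine a pilot batch by LC-MS at m/z 239.0815. If it is poor, they should use E. coli K-12 expressing phzA-G, phzM and phzS frameshifted at nucleotide 998, grown at 30 °C under selection. Three independently grown, verified batches, each with triplicate wells and matched controls, are a reasonable start. Adding 5 mM dithiothreitol increases activity against bacteria, but for yeast they must establish both the dose and the benefit, testing dithiothreitol alone too.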